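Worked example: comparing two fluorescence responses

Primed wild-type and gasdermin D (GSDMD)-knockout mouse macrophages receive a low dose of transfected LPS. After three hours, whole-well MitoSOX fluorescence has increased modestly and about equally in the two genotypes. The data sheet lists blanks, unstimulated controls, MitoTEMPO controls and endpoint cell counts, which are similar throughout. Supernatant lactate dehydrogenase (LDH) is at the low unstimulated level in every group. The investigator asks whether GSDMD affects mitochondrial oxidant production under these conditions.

Whole-well comparisons become misleading when one genotype loses cells to pyroptotic rupture, since a few bright cells can match many dim ones. That circumstance calls for parallel wells with 5 mM glycine, which limits rupture while sparing GSDMD pores, and confirmation that LDH release has been equalized. Here, LDH never rose and the final counts agree. There is no unequal lysis to correct, so the ordinary analysis is appropriate.

Subtract the blank from every reading, and calculate the fold response as stimulated fluorescence divided by unstimulated fluorescence for the same genotype. Average technical replicates within each independent experiment. Compare genotypes across those experiments and report the difference with its confidence interval. As usual, check that MitoTEMPO reduced the response.

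If the interval is narrow and includes zero, the investigator can conclude that GSDMD makes no large contribution at this dose at three hours. The LDH values and counts should accompany that statement. The conclusion does not extend to stronger or longer stimulation, for which lysis would need to be measured again.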